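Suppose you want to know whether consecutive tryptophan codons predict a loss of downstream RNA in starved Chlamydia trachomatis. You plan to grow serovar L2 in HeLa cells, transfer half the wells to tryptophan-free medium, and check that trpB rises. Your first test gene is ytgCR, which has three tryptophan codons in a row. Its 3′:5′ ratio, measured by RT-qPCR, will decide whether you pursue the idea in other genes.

**1. If trpB rose sharply and the ytgCR ratio stayed level, should you drop the idea?**

No. That is the expected outcome of withdrawal alone. The bacteria really are starved, and trpRBA rises roughly a hundredfold within 6 hours, but the medium does not polarize ytgCR, meaning that it does not deplete the 3′ end relative to the 5′ end. Both indolmycin and interferon-gamma do. A starvation marker thus cannot show that your conditions were sufficient to test the idea.

**2. How should you set up the experiment?**

Divide one batch of infected HeLa cells among replete medium, tryptophan-free medium, and tryptophan-free medium containing 120 µM indolmycin, which directly blocks the charging of tRNA with tryptophan. Treat all three from 8 hours after infection until harvest at 28 hours.

Place one ytgCR amplicon before the three codons and one after them. For each sample, divide the downstream quantity by the upstream quantity and compare the result with the replete value. Measure trpB in that same RNA.

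Use ctl0174 as the gene whose ratio should stay put. Avoid ompA for this role, because the regimen polarizes it too. Include ytgD:ytgA as a positive control for polarity, remembering that it falls by a different mechanism and need not share the threshold of ytgCR.

**3. Which result lets you move on to other genes?**

You need to see the ytgCR ratio fall. If it falls under neither treatment, check the drug, cultures and primers before believing any negative. If it falls under both, withdrawal is enough for this response in your cells. If withdrawal induces trpB but the ratio falls only with indolmycin, test your remaining genes with the drug present.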